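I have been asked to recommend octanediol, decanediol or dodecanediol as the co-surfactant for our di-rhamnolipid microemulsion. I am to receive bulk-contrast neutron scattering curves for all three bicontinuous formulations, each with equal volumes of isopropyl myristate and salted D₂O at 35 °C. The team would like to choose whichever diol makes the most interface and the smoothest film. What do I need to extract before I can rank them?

Their criteria both come from a Porod fit, and that worries me. In this system the fit can look excellent while the roughness t comes out unusually small and the area per volume S/V comes out large for the domain size. I could end up choosing a diol on numbers I cannot justify as film properties.

Why does it happen? Possibly the hydrated headgroups form a third scattering level, whose film-like contribution lowers t and raises S/V. The films might also truly differ from ethoxylate ones. I don't need to settle that, since fit quality cannot tell me which holds and my analysis is the same either way.

I will fit each peak with Teubner–Strey for the period d and correlation length ξ, correcting strong scatterers for multiple scattering. I will tabulate t and S/V as apparent, alongside the rough area estimate 14φ(1−φ)/d, with oil fraction φ = 0.5. Any curve with a shoulder across its high-q range gets blanks for t and S/V. My ranking will rest on domain size, d/2, and on ξ.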